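Dear student,

Why would anyone deliberately choose the weaker tool? Yeast geneticists do, when they lengthen a run of repeated genes by nicking the DNA at either end. A powerful nick with a modest partner can outperform two powerful ones, possibly because breaking both ends at once defeats useful repair.

Chemists who tag ketones in natural organic matter also hold back. Beyond an intermediate amount, more tagging reagent gives less tagged product, and no one knows why. To gain conversion, they wait longer instead. In both trades, the most forceful option overshoots the most productive.

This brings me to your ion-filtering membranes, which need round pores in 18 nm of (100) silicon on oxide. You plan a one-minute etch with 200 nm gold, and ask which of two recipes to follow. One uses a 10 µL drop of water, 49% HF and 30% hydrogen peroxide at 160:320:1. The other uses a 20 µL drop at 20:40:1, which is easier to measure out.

Underneath the convenience, you are choosing how strongly to push a reaction, and a harder push can favour an outcome you don't want. Both baths contain about 19 M HF, but the first has about 20 mM peroxide and the second about 160 mM. The second is your pair of powerful nicks, or your reagent overdose. It would give you elongated openings, whose leakiness you might blame on the filter design.

Both recipes satisfy the bulk silicon rule for straight pores, but that rule won't protect so thin a film. In the stronger bath, gold ploughs sideways, opening slits under 10 nm wide and sometimes micrometers long, probably because oxidant keeps it working after oxide has stopped its descent. In the weaker one, it detaches and leaves round pores of 4–5 nm.

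Take the 160:320:1 recipe, freshly mixed. Unlike the chemists, you needn't wait longer, as sixty seconds suffices. Protect the backside oxide, observe full HF precautions, and confirm circular undercuts on a spare chip before etching your membranes.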